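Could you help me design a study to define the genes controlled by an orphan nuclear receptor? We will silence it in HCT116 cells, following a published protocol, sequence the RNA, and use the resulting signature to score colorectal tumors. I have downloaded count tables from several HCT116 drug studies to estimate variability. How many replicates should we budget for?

Use those tables to choose the line before budgeting replicates. If the receptor is absent, your tumor scores will reflect noise and off-target effects, and a published protocol does not establish its abundance.

In each vehicle control, calculate parts per million as 1,000,000 × receptor counts / total protein-coding counts. Repeat for TBP, a modestly expressed reference. If TBP is well detected but the receptor consistently falls below about one, plan on another line. Release the sequencing budget only after confirming clear expression in your own stock, then estimate replication for that line.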